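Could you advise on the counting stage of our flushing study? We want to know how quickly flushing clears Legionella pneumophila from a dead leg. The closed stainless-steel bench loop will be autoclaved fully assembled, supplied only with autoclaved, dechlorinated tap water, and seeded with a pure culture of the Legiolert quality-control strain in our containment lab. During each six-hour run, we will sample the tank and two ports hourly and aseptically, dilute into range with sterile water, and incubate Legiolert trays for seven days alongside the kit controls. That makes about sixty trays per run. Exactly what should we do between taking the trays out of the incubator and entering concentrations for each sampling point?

Counting rests on the idea that a changed well contains Legionella pneumophila, so it is worth asking whether anything else could change one. In building water, other bacteria occasionally grow in the reagent and give false positives. Here they could create a persistent low count that looked like poor flushing. However, your loop is autoclaved assembled, receives sterile water and one pure strain, and is sampled aseptically. Other organisms have no credible source, so subculturing wells to confirm them would add work and exposure for little benefit.

Next, consider whether real cells could be missed. Some strains may react weakly, but yours is the one used to check the kit. The water is dechlorinated, so disinfectant injury is unlikely. Cells attached to the steel will not be counted, which simply means that your numbers describe culturable organisms in the water.

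That leaves the reading and arithmetic. A positive well may have started with several bacteria, so the number of positives must be converted to a most probable number, or MPN. The table estimates how many were in the whole tray. For example, an MPN of 50 from a tray containing 0.1 mL of original sample means 500 per mL. A completely positive or completely negative tray gives only a limit.

You can confidently use the standard reading. At seven days, check that the kit controls behaved, then count large and small wells showing any brown colour or turbidity beyond the negative control. Look up both counts in the Legiolert MPN table, divide by the millilitres of original sample in the tray, and enter MPN per mL for that point and time. Enter all-negative trays as below detection and all-positive trays as above range, with their dilution-adjusted limits.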